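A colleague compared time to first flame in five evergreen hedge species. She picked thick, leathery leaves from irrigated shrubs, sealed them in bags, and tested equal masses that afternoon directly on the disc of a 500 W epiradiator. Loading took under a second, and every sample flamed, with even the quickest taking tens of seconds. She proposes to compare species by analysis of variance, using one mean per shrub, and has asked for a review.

Direct contact becomes a problem when fine fuels, such as thin grass blades, ignite about as quickly as they can be placed. Those need gentler heating on a raised mesh before any delay can be compared. Here, even the fastest of these thick leaves took tens of seconds, far longer than loading, so the delays are readily measurable on the disc. She should keep her measurements and proceed with the planned analysis, making the usual residual checks and reporting the results as leaf ignition delays under her test conditions.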